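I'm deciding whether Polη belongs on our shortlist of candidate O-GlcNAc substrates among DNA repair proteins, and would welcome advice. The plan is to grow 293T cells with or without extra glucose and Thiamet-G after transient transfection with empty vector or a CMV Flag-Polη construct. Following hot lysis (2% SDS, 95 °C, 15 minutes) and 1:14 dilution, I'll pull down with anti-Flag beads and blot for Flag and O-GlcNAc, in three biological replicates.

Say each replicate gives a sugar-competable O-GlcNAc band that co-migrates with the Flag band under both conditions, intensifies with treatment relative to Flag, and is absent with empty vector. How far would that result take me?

I picture a newly made Polη molecule entering the nucleus, where O-GlcNAc transferase can add the sugar and O-GlcNAcase can remove it. Extra glucose can increase donor supply, while Thiamet-G slows removal, so modification should accumulate with treatment. During a brief harvest the sugar may turn over a little, but hot SDS then stops both enzymes, and the linkage to serine or threonine survives that heating near neutral pH. After dilution to about 0.14% SDS, the molecule should reach the beads carrying essentially what it had in the cell.

I wonder whether the signal could belong to a companion protein. That protein would have to stay attached through boiling in SDS, or rebind afterwards, and then migrate exactly with Polη. This seems unlikely. The empty vector excludes ordinary bead contaminants, and sugar competition supports recognition of the glycan.

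I also wonder whether CMV-driven abundance creates the modification. Surplus Polη may lack its usual partners and expose extra sites, so its occupancy could differ from that of the native protein. But to overturn the shortlisting, endogenous Polη would have to be essentially inaccessible to a transferase that shares its compartment and favours the kind of disordered sequence found in its C-terminal region. More substrate mainly makes modification easier to detect, and I see no particular reason to expect an all-or-nothing artefact. The band in untreated cells also shows that the modification does not depend on the glucose and inhibitor.

I would put Polη on the shortlist. The result would be good evidence that tagged Polη is O-GlcNAcylated in human cells and that the level responds to the combined treatment. It would not establish the sites, the modified fraction, a separate glucose effect or a role in repair. For the next stage, I would test endogenous Polη and map sites by mass spectrometry, but the shortlisting need not wait for either.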